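When is a borrowed constant unsafe? In bacterial copy counting, replication speeds from other species suggest that slow growers carry few partly copied chromosomes. Yet a single insert near the replication origin can read high enough to suggest duplication, probably because copying is slow too. A calculation fed another system's constants predicts that system's behaviour.

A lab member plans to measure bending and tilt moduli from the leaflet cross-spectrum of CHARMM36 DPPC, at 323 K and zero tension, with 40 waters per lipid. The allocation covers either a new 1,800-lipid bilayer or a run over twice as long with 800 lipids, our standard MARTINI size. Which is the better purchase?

Like the replication estimate, our standard size contains an imported constant: the wavevector qd at which leaflets cease to undulate together. It is about 1.1 nm⁻¹ in MARTINI and 0.82 in CHARMM36, so the standard overstates how much spectrum is usable. With 800 lipids, only two distinct magnitudes qualify for a three-parameter fit. A copy count can be corrected afterwards with a control, but absent wavevectors cannot be recovered.

The MARTINI size is too small for this analysis at any run length.

1. Choose 1,800 lipids, about 24 nm across.
2. Fit both moduli and qd, starting with wavevectors under 0.74 nm⁻¹.
3. Update the cutoff to 0.9qd and check that at least four magnitudes remain.
4. Estimate errors from wavevectors of equal magnitude, and expect to need well over 700 ns to approach 5% in bending.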